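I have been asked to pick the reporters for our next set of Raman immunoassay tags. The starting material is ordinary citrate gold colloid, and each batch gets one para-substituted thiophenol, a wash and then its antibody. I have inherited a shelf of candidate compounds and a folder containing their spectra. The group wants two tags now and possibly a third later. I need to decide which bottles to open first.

I should shortlist the compounds with strongly positive Hammett σp values and only then open the spectra folder. That puts nitro (0.78), cyano (0.66) and trifluoromethyl (0.54) at the front. Nitro at 1336 cm⁻¹ and cyano at 2225 cm⁻¹ give me my pair. Trifluoromethyl could be the third, provided single-tag spectra show that I can distinguish it from nitro.

If I went by peak spacing alone, I could choose a tag that never survives to meet its antibody. Binding thiol strips away citrate, and with it some of the charge holding the particles apart. Electron-withdrawing groups limit that loss, perhaps by favouring bound thiolate, though this explanation is unproven. Methoxy, hydroxy and amino tempt me because they are polar, but they donate electrons and promote aggregation.

The ranking has a narrow experimental basis, so I will verify it on our gold after centrifugation and resuspension, when marginal coatings reveal themselves. I want a red suspension, peak absorbance matching an uncoated control washed alongside it, and a zeta potential close to that control's.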